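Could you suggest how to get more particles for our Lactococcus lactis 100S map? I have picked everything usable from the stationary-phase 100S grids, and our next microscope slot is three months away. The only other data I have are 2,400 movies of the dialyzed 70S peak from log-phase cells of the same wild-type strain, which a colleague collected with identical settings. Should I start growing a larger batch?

Open your colleague's movies first, because they may hold many true dimers. Your organism's long hibernation promoting factor is dimeric, so a 70S ribosome carrying it can probably capture a vacant partner after fractionation.

Evidence across preparations is thin, so mark dimers (D) and monomers (M) in a few dozen images. The paired share of ribosomes is 2D/(2D+M). If pairs are common, pick them and verify a consistent 30S–30S contact. Classify them alongside your existing particles, tagged by origin, and merge the sets if both populate the same classes.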